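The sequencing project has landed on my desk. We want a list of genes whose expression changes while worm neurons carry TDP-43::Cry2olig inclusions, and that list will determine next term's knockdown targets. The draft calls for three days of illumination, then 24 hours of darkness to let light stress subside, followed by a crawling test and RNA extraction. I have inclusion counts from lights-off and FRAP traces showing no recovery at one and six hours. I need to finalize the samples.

The target list depends on inclusions being present at harvest, and nothing I have shows that for hour 24. FRAP watches exchange over minutes and misses dissolution over hours. These inclusions can be immobile at hour six but dissolve around hour twelve, with a mainly nuclear pattern eventually returning. We could spend next term studying recovery genes by mistake.

Twelve hours is only a qualitative guide from a low-expression model, and outcomes vary among laboratories. Higher expression or a disease mutation might extend it, so I'll check our line before ordering libraries.

1. I'll set aside cohorts for 0, 1, 6, 12, 16 and 24 hours after illumination. Each gets imaged only once, since the microscope's blue light can trigger Cry2olig again.
2. I'll follow Cry2olig-only worms in parallel. After days of light, their clusters may need hours to regain mobility, so I can't use cell-culture timings.
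3. I'll score the first 20 micrometers of each neurite and work out R(t) = [N(t) − D(t)] / [N(0) − D(0)], using mean counts from lit worms (N) and age-matched unlit worms (D). If R falls, I'll look for nuclear signal in intact neurons so that I don't mistake cell loss for reversal.
4. Most importantly, I'll put both crawling and harvest where R stays near one, with siblings imaged at collection. Any batch run before the curve is ready will start at lights-off and be frozen within six hours.
5. I'll include the fusion strain without light, because the fusion damages neurons by itself. Illuminated Cry2olig-only animals, which may crawl slightly worse, will help account for light stress.

I can keep the 24-hour sample as a recovery arm, remembering that lingering changes may reflect earlier damage. Nuclear fluorescence there won't tell me whether the protein was reimported or newly made, and I won't describe the inclusions as insoluble without fractionation.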